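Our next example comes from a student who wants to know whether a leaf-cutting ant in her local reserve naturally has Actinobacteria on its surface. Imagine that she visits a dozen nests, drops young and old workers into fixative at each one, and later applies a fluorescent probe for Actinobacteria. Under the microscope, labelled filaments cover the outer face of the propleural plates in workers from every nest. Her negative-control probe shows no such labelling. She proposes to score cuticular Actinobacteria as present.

Should we let her? Think about when a true detection gives a false picture of natural carriage. One occasion is when the ants have been living in a laboratory, where their cuticles can be colonized by bacteria that wild members of the species lack. The other is when somebody grinds up the entire animal, so that residents of the gut get credited to the surface.

Now look at what she did. Her workers went into fixative at the nest, which left them no time in captivity. And she is looking at the cells where they sit, on the outside of the plates, so she has no need to guess their location. Her control behaves properly, and the pattern repeats across colonies.

So yes, she scores the character as present for that population, just as she proposed. She writes down her method and the number of nests, and she carries on. Notice that her claim also matches her probe. She has said Actinobacteria, and that is exactly the level of identification her evidence supports.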